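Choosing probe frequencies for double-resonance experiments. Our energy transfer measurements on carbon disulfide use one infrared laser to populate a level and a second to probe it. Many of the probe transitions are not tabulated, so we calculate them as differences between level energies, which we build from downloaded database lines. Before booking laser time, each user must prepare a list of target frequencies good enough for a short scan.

1. Match downloaded lines to their parent list by lower state, wavenumber and intensity only. Otherwise sound records can carry wrong branches, so averaging by labelled upper state could mix levels and misdirect the scan.

2. Count upper-label disagreements, because this fault is not established for every molecule. If they are negligible, use the labels supplied.

3. Otherwise, repair branch and parity using whichever trusted level, with J′ = J″ or J″ ± 1, equals E″ + ν. That sum survives mislabelling.

4. Now average empirical term values by level and subtract them, since each group finally represents one state.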